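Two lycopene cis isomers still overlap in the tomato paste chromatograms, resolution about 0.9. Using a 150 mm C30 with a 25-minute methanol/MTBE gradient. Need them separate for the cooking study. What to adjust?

I'd start with column temperature, then flatten the gradient where the lycopenes elute. Try these in order with one extract, aiming for a resolution of 1.5.

1. Compare runs at 15, 20 and 25 °C. Cooling usually improves C30 shape selectivity, though individual pairs can move either way. Allow extra time for lycopene to elute.
2. Halve the gradient slope around the pair, or insert an isocratic hold about 5 percentage points of MTBE below their elution composition, allowing for dwell volume. Expect a 40 to 50 minute run, and keep the final wash.
3. Inject 5 µL or less, in solvent as close to the starting mobile phase as solubility allows. Do this first if the peaks are broad or fronting. Improvement on halving the volume points to solvent mismatch or overload.
4. If they still overlap, use a 250 mm, 3 µm C30. Extra length alone only takes 0.9 to about 1.2, but also moving from 5 to 3 µm could get you near 1.5.

A heated tomato extract makes a useful test mixture because it is richer in cis isomers. Work in dim light with BHT, and track the peaks by their spectra, including the cis band near 360 nm, since their order can change. If the pair remains stubborn, report their sum consistently across cooking treatments.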